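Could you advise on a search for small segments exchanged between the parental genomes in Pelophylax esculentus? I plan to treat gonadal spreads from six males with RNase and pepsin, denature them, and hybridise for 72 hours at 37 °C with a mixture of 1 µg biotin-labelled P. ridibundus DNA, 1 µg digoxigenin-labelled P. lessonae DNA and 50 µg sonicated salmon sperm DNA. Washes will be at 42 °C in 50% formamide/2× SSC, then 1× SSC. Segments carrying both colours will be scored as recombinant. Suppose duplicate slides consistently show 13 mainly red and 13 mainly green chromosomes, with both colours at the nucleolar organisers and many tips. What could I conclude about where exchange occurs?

The two probes compete for each chromosomal sequence, so colour reflects how much that sequence differs between the species in identity or copy number. One concern is that shared repeats, with no unlabelled frog competitor, could obscure parental identity altogether. The clear split into 13 red and 13 green chromosomes shows that enough species-biased signal remains to assign whole chromosomes.

The local scoring rule is more vulnerable. Nucleolar organisers contain tandem ribosomal genes that are nearly identical in both parents, and chromosome ends carry the same TTAGGG repeat, often beside shared satellites. Both probes will bind these abundant targets, and salmon sperm DNA cannot be relied on to suppress them. The washes will not discriminate between identical sequences. Both colours are therefore expected at exactly these sites without any exchange, and will reproduce on duplicate slides.

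A real exchange should also look different. A lessonae segment in a ridibundus chromosome replaces the original sequence, giving a switch in the dominant colour. A very small segment might blur into a mixed signal, but could not then be distinguished from shared repeats.

The result supports two largely intact parental chromosome sets, but says nothing reliable about where exchange occurs. The dual-coloured organisers and tips should not be scored as recombinant. Hybridise the same mixture to pure P. ridibundus and P. lessonae spreads, where those sites should also show both colours, add unlabelled frog Cot-1 DNA, and score only reproducible colour switches. Exchanges below roughly a few megabases will need species-diagnostic sequence markers.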